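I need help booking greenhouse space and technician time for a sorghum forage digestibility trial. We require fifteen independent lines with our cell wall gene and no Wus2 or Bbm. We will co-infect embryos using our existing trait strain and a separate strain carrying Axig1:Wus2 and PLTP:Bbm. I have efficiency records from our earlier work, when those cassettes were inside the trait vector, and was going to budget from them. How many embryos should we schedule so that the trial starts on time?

Normally you would divide fifteen by your past efficiency, but that rate came from cells making their own WUS. Your desired cells must now get it from neighbours, and weak Axig1 may supply so little that no embryo budget would suffice.

First obtain a strain with strong PLTP driving Wus2 as well as Bbm. Then assume about one independent, morphogene-free event per ten embryos: 15 ÷ 0.10 gives 150, or 300 with a twofold margin. Both the promoter advice and that rate rest on limited evidence, so check your first batch before confirming the booking.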